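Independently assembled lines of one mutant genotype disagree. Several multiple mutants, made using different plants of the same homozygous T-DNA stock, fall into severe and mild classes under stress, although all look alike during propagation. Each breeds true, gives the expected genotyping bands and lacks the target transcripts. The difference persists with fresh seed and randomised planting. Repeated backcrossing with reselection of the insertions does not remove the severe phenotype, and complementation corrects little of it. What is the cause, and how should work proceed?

The likeliest cause is a second lesion tightly linked to one insertion and carried by only some plants of the original stock. I would suspect a T-DNA-associated rearrangement, such as a large duplication or deletion, ahead of a linked point mutation or second insert. Junction PCR can miss these, so a homozygous stock can still be mixed, with each founder passing on its own version. Reselecting the insertion then retains that version through every backcross. Poor complementation suggests that the mild class shows the true knockout phenotype.

Sequence two severe lines, two mild lines and wild type at about 30 times coverage, preferably with long reads. Plot read depth along the chromosomes, especially for several hundred kilobases around each insertion, because routine variant calling misses copy number changes. A homozygous duplication doubles the depth, while a deletion removes it. Split reads give the breakpoints and orientation. If depth is flat, examine linked variants and extra T-DNA junctions, then use long reads for inversions and translocations. Should nothing emerge, map severity in a severe by mild F2 and consider an epigenetic difference.

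Turn the candidate into a breakpoint PCR or copy number qPCR assay, confirm that it cosegregates with severity under stress, and screen individual stock plants and every derived line, since a clean result for one does not clear its relatives.

Continue with lines that pass, confirming their phenotype by complementation and with independent alleles, ideally CRISPR alleles made in wild type. Stop backcrossing, keep single-plant pedigrees and revisit conclusions based on severe lines. Keep their seed, since the lesion may identify an interesting stress gene.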